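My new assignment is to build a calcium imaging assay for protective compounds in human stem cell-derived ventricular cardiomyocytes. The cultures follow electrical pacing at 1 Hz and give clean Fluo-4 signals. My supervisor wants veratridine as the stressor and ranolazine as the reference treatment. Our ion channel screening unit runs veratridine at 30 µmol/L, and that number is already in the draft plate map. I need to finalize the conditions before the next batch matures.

The plate map needs a dose search first. A channel screen needs many channels modified, whereas a paced cell can turn a few into a large effect, probably because sodium builds up over repeated beats and calcium follows. Adult mouse myocytes can fire unpaced transients at roughly 20 nmol/L and overload permanently at higher doses.

That guidance is thinly supported, and these immature human cells may need quite a different amount. I'll treat 20 nmol/L as my first rung and climb in small steps only if several minutes pass without extra peaks. Steadily rising resting calcium or sustained contraction will send me lower in fresh wells. The right dose keeps extra peaks coming while cells stay viable to the end.

Because these cultures can beat spontaneously, I'll exclude any with off-stimulus peaks at baseline and include vehicle wells. I'll acquire at 20 Hz or more with stimulus timestamps, through veratridine, veratridine with 10 µmol/L ranolazine, and veratridine again. Each lasts over two minutes, and I'll score the closing 50 seconds. Protection equals 1 − (mean unpaced count with ranolazine)/(mean unpaced count with veratridine alone), and I'll trust it only if the peaks come back.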